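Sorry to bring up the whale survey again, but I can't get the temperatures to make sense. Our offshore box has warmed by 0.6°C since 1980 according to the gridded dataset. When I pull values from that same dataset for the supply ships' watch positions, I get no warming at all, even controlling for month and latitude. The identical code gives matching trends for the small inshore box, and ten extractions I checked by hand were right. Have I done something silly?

Probably not. Your checks make a coding error unlikely, and since both results come from one dataset, the difference should lie in where and when the ships sampled it. A small inshore box leaves little room for that to matter.

My best bet is that the routes have shifted towards colder water. Controlling for latitude won't catch a move east or west, or across a front or shelf edge, and a modest shift could cancel 0.6°C. To test it, give every watch position the long-term mean temperature for its grid cell and calendar month, then plot those values by year. They contain no warming, so any trend comes from sampling. A fall of about 0.6°C would explain the whole thing. The fix is to subtract those means from your extracted values and analyse the anomalies.

Next most likely is that the ships stay in a part of the box, or sail in a season, that hasn't warmed. Map the trend in each cell for the sailing months and overlay the tracks. If they sit in a flat patch, both numbers are right, and the local one describes your surveyed water.

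The third possibility is uneven coverage of years, with the watches starting late or a few heavily sampled years dominating the fit. Average to one value per year, and recalculate the box trend for just those years.

If it's still unexplained, start with the full box and restrict it in stages to the ships' years, their months, the cells they ever visited, and finally the actual watches. The step where the warming vanishes is your cause. Check that the box mean is area weighted and treats any ice or missing cells consistently.

For the whales, use temperature at the watch positions to describe habitat, and a fixed set of cells to describe warming. If the routes did move, the sightings trend is affected too, so include position and watch effort in that model.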